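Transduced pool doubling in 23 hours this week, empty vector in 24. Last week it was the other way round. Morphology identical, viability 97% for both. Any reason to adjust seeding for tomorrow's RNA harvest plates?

No, seed both at your usual density. A one-hour difference that reverses from week to week is ordinary counting variation, and the matching morphology and viability support that. Even if it were real, it would amount to only about 6% in cell number after 48 hours.

Aim for roughly 70 to 80% confluence at harvest, and lyse both at the same interval after their last medium change.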